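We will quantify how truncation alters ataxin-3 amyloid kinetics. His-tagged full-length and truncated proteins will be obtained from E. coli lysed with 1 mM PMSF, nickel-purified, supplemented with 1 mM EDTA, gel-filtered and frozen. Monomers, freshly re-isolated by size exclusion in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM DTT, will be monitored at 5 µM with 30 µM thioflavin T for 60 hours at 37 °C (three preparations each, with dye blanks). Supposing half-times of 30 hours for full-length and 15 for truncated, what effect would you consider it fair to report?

If the comparison proved wrong despite clean blanks and agreeing preparations, the likeliest hidden step would be proteolysis in the plate. Ataxin-3 has an exposed, flexible tail, and thioflavin T cannot distinguish aggregates of fragments from those of intact protein. To create the difference, however, a protease would have to generate enough aggregation-prone material preferentially in the truncated samples, across three preparations. PMSF and EDTA suppress the main bacterial protease classes, while nickel purification and two size-exclusion steps should leave little activity, and the last step also removes existing seeds. Modest clipping of full-length protein would more probably make it resemble the truncated form and narrow the gap. Proteolysis is thus an unlikely explanation, and an endpoint gel would readily check it.

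A second concern is that an unfinished full-length curve would give an underestimated half-time. A sigmoidal curve centred on 30 hours should be near its plateau by 60, however, and any remaining shortfall would also slightly understate the difference.

It is fair to report that truncation halves the aggregation half-time, from 30 to 15 hours, making thioflavin T-positive aggregation about twofold faster at 5 µM under these conditions. The half-times alone do not identify which nucleation or growth step has changed.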